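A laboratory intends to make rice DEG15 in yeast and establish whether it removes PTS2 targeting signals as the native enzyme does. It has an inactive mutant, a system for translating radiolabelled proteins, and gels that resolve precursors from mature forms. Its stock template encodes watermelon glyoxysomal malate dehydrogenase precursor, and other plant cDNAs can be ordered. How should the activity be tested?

Model answer: The small size change on cleavage might seem the main difficulty, but these gels resolve it. The real decision is how demanding a substrate to use. Where a protein offers one exceptionally easy place to cut, the product reflects that weakness and says little about the enzyme's selectivity.

The stock precursor is a known example, being correctly trimmed by an unrelated protease and by bacterially made Arabidopsis DEG15 acting nonspecifically. Rice enzyme from yeast may or may not be specific, but could appear successful either way.

Malate dehydrogenase cleavage should therefore count only as evidence of proteolysis. The laboratory should order thiolase and glyoxysomal citrate synthase templates, translate them, and clear aggregates at 50,000 × g for 20 minutes. It should incubate each with fresh enzyme at 30°C for three hours and overnight, and require discrete mature products from both, with none in buffer or mutant controls. Plant-derived dimer, if obtainable, should confirm that these unvalidated conditions permit processing. Soluble bacterial DEG15 can fail even when given calcium and calmodulin, so the yeast product must not be passed on solubility and the stock substrate alone.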